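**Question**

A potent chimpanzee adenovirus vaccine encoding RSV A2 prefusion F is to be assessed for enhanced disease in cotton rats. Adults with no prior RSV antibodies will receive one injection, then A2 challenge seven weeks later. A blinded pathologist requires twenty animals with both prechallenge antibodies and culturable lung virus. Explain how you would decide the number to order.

**Model answer**

Earlier RSV exposure, the usual threat to such a study, is excluded by the negative starting serology.

The difficulty is that each usable animal must meet two conditions, one of which works against the other. Where responding almost guarantees protection, a population divides into protected responders and infected nonresponders, and enlarging it adds very few of the kind required. Here the vaccine matches the challenge, so an order of twenty plus spares could deliver no usable lungs. That remains to be checked for this vector.

The precedent is the A2-based Ad26 prefusion F vaccine, with which only about one animal in a hundred qualifies after A2 challenge. Raising the inoculum to 10⁶ pfu does not help and tends to increase alveolitis even in controls. What works is 10⁵ pfu of RSV B Wash 18537 together with marginal vaccination, at 2×10⁵ to 6×10⁵ viral particles.

I would therefore pilot that challenge, titrating the new vector in threefold steps to find where roughly three quarters seroconvert. I would then divide twenty by the fraction that is both seropositive and infected. If it were 40%, I would order fifty plus a margin, with controls additional.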